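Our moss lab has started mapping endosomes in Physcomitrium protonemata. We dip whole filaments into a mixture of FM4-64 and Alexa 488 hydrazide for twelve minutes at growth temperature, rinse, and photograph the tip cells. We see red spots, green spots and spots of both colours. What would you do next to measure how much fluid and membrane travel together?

Each vesicle samples whatever dye has crossed the wall when it forms. If one dye crosses later, single-coloured spots can appear without any sorting. Give both time to arrive while uptake is paused: hold chilled filaments in the mixture on ice for about 45 minutes, rinse cold, then warm for 40 minutes. Score the fraction of green spots that are also red against equally chased, warm-loaded filaments. A large rise suggests a labelling effect. These conditions rest on limited algal evidence, so vary the loading time and confirm that your moss recovers.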